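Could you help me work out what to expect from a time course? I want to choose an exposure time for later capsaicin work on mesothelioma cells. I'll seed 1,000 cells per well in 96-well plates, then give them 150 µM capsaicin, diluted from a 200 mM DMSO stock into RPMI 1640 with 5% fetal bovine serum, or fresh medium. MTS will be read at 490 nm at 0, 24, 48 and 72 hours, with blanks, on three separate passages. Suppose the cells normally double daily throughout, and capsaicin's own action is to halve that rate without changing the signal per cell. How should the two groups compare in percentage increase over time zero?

The obvious expectation is that both groups grow, with the treated wells falling progressively further behind. Controls double every 24 hours and treated cells every 48, so as long as blank-subtracted absorbance tracks cell number, the increases over time zero should be as follows.

| Time | Control | Capsaicin |
|---|---|---|
| 0 hours | 0% | 0% |
| 24 hours | 100% | 41% |
| 48 hours | 300% | 100% |
| 72 hours | 700% | 183% |

Halving the growth rate does not simply halve the percentage increase, because growth compounds. The treated wells gain about 41%, 33% and 26% as much as the controls on successive days, and their total signal is about 71%, 50% and 35% of the control signal.

What could undo this is the solvent. Only the treated wells receive DMSO, so any growth inhibition it caused would be credited to capsaicin. However, taking a 200 mM stock to 150 µM is a dilution of about 1,333-fold, which leaves 0.075% DMSO. Most cell lines tolerate 0.1% for three days with little or no change in growth, and appreciable inhibition usually needs roughly 0.5 to 1% or more. Your cells would have to be exceptionally sensitive for this amount to rival a halving of their growth rate. Adding the same DMSO to the control medium is easy and conventional, but I would not expect it to shift these figures noticeably.

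The straightforward prediction therefore holds. Expect a modest gap at 24 hours, a twofold difference in signal at 48 hours and a nearly threefold difference at 72 hours. For your later work, 48 hours should give a clear effect, while 72 hours gives the widest separation, with roughly a 700% increase in controls against 180% with capsaicin.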